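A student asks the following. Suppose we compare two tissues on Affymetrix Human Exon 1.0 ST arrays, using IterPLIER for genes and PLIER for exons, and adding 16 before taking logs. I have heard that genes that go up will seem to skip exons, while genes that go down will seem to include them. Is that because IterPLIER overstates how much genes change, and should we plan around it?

Yes, plan around it. That pipeline calls about 90% of significant exons skipped in up-regulated genes, and about 95% included in down-regulated ones. This is an artifact. Your explanation is the likely one, though nobody has proved it, and the added 16 might instead be flattening exon changes. Either way, RMA removes the skew. So summarize both genes and exons with RMA, without an offset. Check that the splicing index, exon log2 change minus gene log2 change, is nearly uncorrelated with gene change, and then take your candidates to RT-PCR.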